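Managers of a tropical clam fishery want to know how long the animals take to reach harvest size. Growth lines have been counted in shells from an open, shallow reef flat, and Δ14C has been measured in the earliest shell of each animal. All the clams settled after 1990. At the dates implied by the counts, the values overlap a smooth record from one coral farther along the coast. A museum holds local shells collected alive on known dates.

Surface-water Δ14C in many tropical seas has fallen by only about 2‰ a year since the 1980s, so a difference of a few per mil between two records is worth years. One coral can follow that decline closely while lying above the animals being aged. Clams that match such a coral have been given settlement dates that are too late, making them seem younger and faster growing than they are.

The offset must be measured, because even a nearby river does not guarantee a low coral. In fish, this is done with the edges of archived adult otoliths. The counterpart here is the last-formed margin of the museum shells. Sample several sites across the relevant decades, date each margin to the middle of its formation, and fit a regression with 95% prediction intervals. Compare its slope and level with the coral's. For clams that matched the coral,

estimated age − true age ≈ −(coral Δ14C − margin Δ14C)/|slope|.

Reassess the counts against the margin line. Support for this procedure comes from a few reef fishes in one region, so first confirm that known-age young clams from the flat fall inside the intervals.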